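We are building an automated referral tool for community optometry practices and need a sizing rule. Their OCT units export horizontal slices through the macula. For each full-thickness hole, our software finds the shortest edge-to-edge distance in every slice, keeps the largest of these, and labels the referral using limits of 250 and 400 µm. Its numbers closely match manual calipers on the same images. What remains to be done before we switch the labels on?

Test it against radial scans first. The software and your manual readers see the same slices, so they can agree while both reading low. The accepted size is a minimum over depth, taken in the meridian where the hole is widest. Your code searches only parallel cuts, and about three in four holes are widest at some other angle.

On each scanner model, collect the usual export plus about 24 radial sections carefully centered on the hole. At 1:1 µm scaling, measure the waist of the widest radial section, parallel to the pigment epithelium. Subtract the software's horizontal value, average across eyes, and check for dependence on hole size. This gives a local offset, which you need because little is known about how offsets transfer between instruments.

Meanwhile, 45 to 50 µm is a provisional allowance for standard rasters, and dense volumes probably need less. Have referrals within about 40 µm below a limit read, for example, "380 µm, horizontal raster, probably large," or "possibly large" for dense volumes. Always display the raw number, and apply no allowance to radial measurements or confirmed round holes.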